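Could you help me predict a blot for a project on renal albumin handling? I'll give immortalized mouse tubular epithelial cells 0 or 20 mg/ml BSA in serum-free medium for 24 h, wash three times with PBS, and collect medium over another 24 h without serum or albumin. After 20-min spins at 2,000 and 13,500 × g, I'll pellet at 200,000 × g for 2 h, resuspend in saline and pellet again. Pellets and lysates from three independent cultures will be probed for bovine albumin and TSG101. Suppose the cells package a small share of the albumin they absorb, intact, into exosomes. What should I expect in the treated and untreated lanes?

Your treated cultures differ from the controls in having met a huge amount of extracellular albumin, so carryover won't cancel between lanes. Ten millilitres of treatment medium would contain 200 mg. Three washes might leave roughly micrograms, including material on cells and plastic. Each ultracentrifugation discards most soluble albumin, and the clearing spins remove large aggregates, but small aggregates and vesicle-bound protein can persist. Nanogram amounts could be visible and could rival a small cargo signal. However, this adds to the same lane as real cargo, so it limits what the band proves without changing the pattern you should expect.

The untreated cells may also have taken up bovine albumin during earlier growth in serum. To erase the contrast, that would have to rival a fresh 20 mg/ml load after 48 h without serum and three washes. Degradation and release make that unlikely, leaving a trace at most.

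Albumin loading could also change vesicle output or stress the cells. That may alter TSG101 intensity, but it would hardly abolish an albumin difference against a nearly blank control. Load pellets by cell equivalents and note viability.

On your supposition, expect an intact albumin band at about 66 kDa in the treated pellets, probably modest, and little or none in the untreated pellets. Treated lysates should also be positive, possibly with smaller degradation products after the chase, while untreated lysates should be blank or nearly so. TSG101 should appear at about 45 kDa in pellets and lysates from both conditions, though not necessarily equally. Use an albumin-free blocker and antibody diluent. If you then want to claim that the albumin is inside vesicles, show that it floats with TSG101 on a density gradient and resists protease unless detergent is added.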